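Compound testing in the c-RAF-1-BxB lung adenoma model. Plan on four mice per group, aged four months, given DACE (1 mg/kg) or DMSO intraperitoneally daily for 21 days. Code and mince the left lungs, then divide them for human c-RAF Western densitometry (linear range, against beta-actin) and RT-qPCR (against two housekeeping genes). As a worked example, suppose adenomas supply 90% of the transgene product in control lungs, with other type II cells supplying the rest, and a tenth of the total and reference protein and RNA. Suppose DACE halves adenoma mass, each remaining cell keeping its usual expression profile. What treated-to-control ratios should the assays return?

Both assays measure transgene product relative to reference material from the whole minced lung. Human c-RAF comes only from transgene-expressing cells, whereas actin and the housekeeping transcripts come from all cells. The signal could fail to track tumour mass if expression per cell changed, if normal type II cells supplied much of it, or if tumour loss greatly reduced the references. Here expression per cell is fixed, and the other two effects are small enough to account for directly.

Set the control transgene product at 100 units. Halving the adenomas takes their contribution from 90 to 45, while other type II cells still supply 10, giving 55. Adenomas supply a tenth of the reference material, so that falls from 100 to 95. The normalised ratio is therefore 0.55/0.95, or about 0.58.

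Both the Western and RT-qPCR should return treated-to-control ratios of about 0.58, equivalent to a ΔΔCt of roughly +0.8 cycles. This 42% fall in signal follows the true 50% fall in adenoma mass reasonably closely.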